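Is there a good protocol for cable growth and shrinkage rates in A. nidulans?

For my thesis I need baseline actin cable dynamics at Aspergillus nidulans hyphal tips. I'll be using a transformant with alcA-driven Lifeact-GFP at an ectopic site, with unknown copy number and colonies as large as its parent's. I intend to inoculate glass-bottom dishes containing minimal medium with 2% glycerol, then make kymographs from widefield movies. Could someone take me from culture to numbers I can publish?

The rate you get from a Lifeact movie depends on how much Lifeact the cell contains. An excess stabilizes cables, and in strains like yours glycerol can supply enough to make them abnormally long and about six times slower. Colonies can be full-sized and tips are only sometimes swollen, so appearance won't clear the strain. Competition with native actin-binding proteins might explain the stabilization, but the mechanism is unsettled.

1. Change the medium, which matters most. Grow overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose. Inducer with a trace of repressor gives lower expression than glycerol. It keeps tips normal and largely restores dynamics in SNT95, and it is the place to start with a similar transformant.

2. Dispense the glucose accurately, for example as 100 µL of a 1% stock per 10 mL of final medium. With none, you get swollen tips and extra branches. At 0.1% or above, you get almost no signal.

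3. Accept faint images. More than nine-tenths of the tip fluorescence goes, but cables remain visible.

4. Acquire one frame every 100–200 ms for 30–60 s. Make kymographs only from cables in focus, and calculate length change divided by time for each growth or shrinkage phase.

5. Benchmark against single-copy, native-locus alcA GFP-tropomyosin on 2% glycerol, as that marker shows no clear cables in the mixture. Use a separate strain, since two markers in one cell would both label the same stabilized cables. Expect Lifeact cables to remain somewhat longer.

6. Since you need absolute rates, compare glycerol with 2% threonine at a few glucose levels, such as 0.005%, 0.01% and 0.02%. Copy number and insertion site may shift the optimum.

If cables get faster and shorter as they dim, publish rates from the faintest trackable condition. If they stay slow, or vanish before speeding up, switch to a verified single-copy transformant or GFP-tropomyosin.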